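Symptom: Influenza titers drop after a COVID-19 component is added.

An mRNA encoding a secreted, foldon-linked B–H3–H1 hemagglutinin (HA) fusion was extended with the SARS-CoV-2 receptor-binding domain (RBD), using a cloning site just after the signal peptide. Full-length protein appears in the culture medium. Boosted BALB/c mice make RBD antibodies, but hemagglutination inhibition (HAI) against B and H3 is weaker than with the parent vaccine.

Likely cause: The RBD has displaced B HA from the N-terminus. A domain in front can weaken the response to B, and sometimes to neighboring H3, even with flanking foldons and long linkers.

Fix: Rebuild the chain as signal peptide, B, H3, H1, RBD. The RBD should remain immunogenic at the C-terminus. Keep the repeated foldons, which are workable but do not make positions interchangeable.

Check: This default rests on limited mouse evidence, so retest HAI against all three strains alongside the parent vaccine.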